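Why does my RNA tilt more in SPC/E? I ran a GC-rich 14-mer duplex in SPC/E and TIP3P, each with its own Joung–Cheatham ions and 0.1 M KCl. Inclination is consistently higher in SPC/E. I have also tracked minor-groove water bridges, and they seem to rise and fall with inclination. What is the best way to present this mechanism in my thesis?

Hold off on the bridges, since that correlation cannot separate water from ions. Your two potassium models differ, and the SPC/E version sticks more to phosphates and the major groove, even at identical molarity. That probably explains most of your gap, although it hasn't been tested widely.

Run SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, purely as controls, in matching boxes with matching ion counts. Tally K⁺ inside the first distance minimum, around 3.5 Å from RNA. If contacts and inclination travel with the ions, write that up.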